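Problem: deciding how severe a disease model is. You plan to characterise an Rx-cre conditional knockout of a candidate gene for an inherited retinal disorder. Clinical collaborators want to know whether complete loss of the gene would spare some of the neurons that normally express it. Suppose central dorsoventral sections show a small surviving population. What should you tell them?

Counting more of the same sections is tempting, but first stain the survivors for the protein. In Rx-cre Nfia mice, remaining AII amacrine cells still make NFIA, and the most complete deletion lies nasally, outside such sections. Your gene may behave differently, so compare nasal, dorsal and ventral densities of cells positive for both marker and protein in oriented wholemounts, each relative to matching control regions. If nasal is lowest, try counting it separately against nasal controls. Exclude protein-positive cells from any claim of sparing.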